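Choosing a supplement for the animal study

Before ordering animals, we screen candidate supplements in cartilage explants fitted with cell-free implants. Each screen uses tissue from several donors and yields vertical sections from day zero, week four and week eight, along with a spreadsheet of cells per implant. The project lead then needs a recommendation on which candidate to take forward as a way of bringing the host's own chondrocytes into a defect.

1. Reopen the slides before ranking anything. Cultured cartilage can shed its surface and apparently release cells, so choosing by count may eliminate a supplement that preserves tissue.

2. Grade the entire articular surface of every counted section, with labels hidden. Use 0 for smooth, 1 for loss of the thin lamina splendens, 2 for moderate superficial erosion and 3 for total surface loss. Include day zero to reveal preparation damage.

3. Plot one count and one grade per explant by supplement and week. Laboratories have had mixed results, so confirm the association across your donors.

4. Compare candidates at similar grades and times, treating this as an unvalidated check. Give unadjusted results too, because supplements can themselves alter erosion. With little overlap in grades, attraction and release cannot be separated.

5. Base the recommendation on both readings. Favor more cells with equal or less erosion, allowing that proliferation may contribute. Distrust high counts beside damaged surfaces. Keep candidates with low counts and smooth surfaces under consideration, because they may be protective, and living joints have other cell sources.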